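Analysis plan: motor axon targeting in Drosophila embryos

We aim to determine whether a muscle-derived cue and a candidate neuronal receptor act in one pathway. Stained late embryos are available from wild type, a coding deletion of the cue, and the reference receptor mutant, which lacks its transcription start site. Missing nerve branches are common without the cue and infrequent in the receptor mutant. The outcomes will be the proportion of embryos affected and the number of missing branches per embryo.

Comparing these stocks alone could wrongly exclude the receptor or imply redundancy, because the reference allele may still make protein. We will first blot stage-matched mutant and wild-type embryos. Unless protein loss is established, we will delete the receptor's coding region and verify the loss. All four genotypes will then be scored together for both outcomes, with rescue controlling for background. Pathway assignment will rest on the verified null. If it matches the cue mutant, no redundant receptor is required. If it remains milder, we will use it to build double mutants.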